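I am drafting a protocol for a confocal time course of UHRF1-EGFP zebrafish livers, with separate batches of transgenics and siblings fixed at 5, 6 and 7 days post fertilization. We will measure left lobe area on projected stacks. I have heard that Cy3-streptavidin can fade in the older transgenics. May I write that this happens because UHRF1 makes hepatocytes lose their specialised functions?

Present that as the likeliest explanation. Transgenic livers that stain on day 5 can be unstained by day 7, although EGFP still shows the organ and siblings still stain. You can also say outright that streptavidin binds endogenous biotin, which is enriched in liver and gut, so its signal reflects what the cells contain. For the cause, I would write: "Loss of staining most likely reflects a decline in specialised hepatocyte functions, including biotin enrichment."

Optical sectioning cannot recover a stain that is absent, so Cy3 projections could understate your older transgenic livers. Collect both channels, and stain the two groups together at each age. EGFP and Cy3 areas are comparable in day 5 transgenics, but later the reporter may pass over altered tissue and inflate a true deficit. Add a nuclear counterstain to check each boundary, and count the livers lacking Cy3.

Keep "most likely" in your sentence, and specify EGFP tracing for transgenics and Cy3 tracing for siblings, with anatomical tracing for all if neither follows the counterstained edge.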